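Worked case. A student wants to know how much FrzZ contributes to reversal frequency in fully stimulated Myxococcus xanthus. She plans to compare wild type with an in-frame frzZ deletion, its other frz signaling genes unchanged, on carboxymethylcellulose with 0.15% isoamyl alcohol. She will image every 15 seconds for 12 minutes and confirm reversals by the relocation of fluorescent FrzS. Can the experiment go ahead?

A regulatory mutant is being assessed at one high dose by how often it switches, and a low count in such a design is sometimes deceptive. If the mutation releases a brake, strong stimulation can halt switching, probably through surplus signal. Mutants in the inhibitory FrzE receiver domain behave this way, and resemble a kinase null at this dose.

That collapse requires the loss of inhibition as well as the stimulus. Both of the student's strains retain a normal FrzE receiver, and FrzZ is an amplifier, so deleting it weakens the pathway. Fewer reversals can therefore be read as less signal.

She should proceed with the single dose. For each strain she divides confirmed reversals by the time tracked, and reports the mutant's shortfall as the contribution of FrzZ under these conditions.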